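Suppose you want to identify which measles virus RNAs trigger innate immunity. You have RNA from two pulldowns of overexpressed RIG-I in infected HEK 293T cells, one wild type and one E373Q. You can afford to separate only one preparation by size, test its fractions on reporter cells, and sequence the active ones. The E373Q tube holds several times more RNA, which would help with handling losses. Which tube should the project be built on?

Build it on wild type. Fractionating the fuller tube would make sense if it held the same viral ligands mixed with extra host material. But expect that RNA to be essentially inactive, and remember that no purification can recover a ligand that was never captured.

E373Q cannot hydrolyze ATP, which is how RIG-I gets off the wrong RNA. Ribosomes are everywhere, and their exposed duplexes seem to tie up the mutant, leaving little for the virus. You could spend your whole budget on blank fractions.

That mechanism is an inference, so check an aliquot before committing. Transfect equal masses, subtract the signal from a control pulldown, and use serial dilutions of the wild-type RNA to get the mutant's relative activity per nanogram. Multiply this by its relative RNA yield per recovered protein. Only an answer near one would say that the activity is all still there. Also run viral RT-qPCR on the lysates and the eluates, which separates poor capture from weaker infection. Then fractionate the preparation that actually contains the activity.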